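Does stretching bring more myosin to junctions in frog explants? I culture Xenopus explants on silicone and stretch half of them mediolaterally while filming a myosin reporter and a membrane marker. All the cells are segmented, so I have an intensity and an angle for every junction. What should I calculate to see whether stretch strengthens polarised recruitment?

Most people would divide mediolateral by anteroposterior junction intensity. However, stretching can turn already bright junctions mediolaterally, raising that ratio without adding myosin.

Instead, fit each cell's junction intensities against angle: I(θ) = m + a·cos2θ + b·sin2θ. Calculate A = √(a² + b²) per cell before averaging, then compare A and dA/dt, with explants as replicates. Examine direction, ½·atan2(b, a), separately. A higher ratio with unchanged A points to rotation. Evidence on stretch-driven recruitment is mixed, so plot both for your explants.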